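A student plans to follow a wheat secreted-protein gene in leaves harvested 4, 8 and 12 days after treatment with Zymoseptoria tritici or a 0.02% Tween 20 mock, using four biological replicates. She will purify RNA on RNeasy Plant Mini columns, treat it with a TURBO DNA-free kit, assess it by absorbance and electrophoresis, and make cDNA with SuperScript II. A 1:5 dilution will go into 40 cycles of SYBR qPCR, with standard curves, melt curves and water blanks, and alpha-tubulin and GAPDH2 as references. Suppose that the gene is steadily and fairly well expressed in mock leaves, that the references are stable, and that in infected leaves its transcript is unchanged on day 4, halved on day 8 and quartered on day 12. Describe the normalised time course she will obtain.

Normalising to stable wheat references and then to the same-day mock should recover the relative transcript level, provided the signal comes from wheat cDNA.

Surviving genomic DNA could add a constant background and flatten the decline. To make a true quarter read as a third, however, it would need to contribute about an eighth as much template as the mock cDNA. That is implausible for a fairly well expressed gene after column purification and TURBO DNase treatment. A background of 1% would only move 0.25 to about 0.26. Water blanks do not test for this, although a sample without reverse transcriptase would.

Fungal RNA may also form a growing share of the extract by day 12. This dilutes the wheat target and wheat references equally, so it cancels with wheat-specific primers, and the stated stability of the references gives no reason to suspect cross-amplification.

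She should obtain a flat mock time course, with infected-to-mock ratios of about 1 on day 4, 0.5 on day 8 and 0.25 on day 12. At near-perfect amplification efficiency, these correspond to ΔΔCq values of about 0, +1 and +2 cycles.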